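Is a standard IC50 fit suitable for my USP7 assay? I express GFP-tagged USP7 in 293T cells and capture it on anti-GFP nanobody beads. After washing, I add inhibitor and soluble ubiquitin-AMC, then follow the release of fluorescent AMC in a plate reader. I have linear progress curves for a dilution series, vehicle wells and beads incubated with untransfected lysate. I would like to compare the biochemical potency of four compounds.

Yes, it is. Nanobody affinity causes trouble when it locks a deubiquitinase onto a degradation reporter in cells. Binding can then preserve the signal without catalysis, and a weakening mutation such as R35Q in vhhGFP4 is needed to reveal inhibition.

Your nanobody merely holds the enzyme on beads, and your signal comes from cleavage of a soluble substrate. Binding cannot release AMC, so keep your beads. Take the initial slopes, subtract the control-bead slope, divide by the similarly corrected vehicle rate, and fit a four-parameter logistic curve against log concentration.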